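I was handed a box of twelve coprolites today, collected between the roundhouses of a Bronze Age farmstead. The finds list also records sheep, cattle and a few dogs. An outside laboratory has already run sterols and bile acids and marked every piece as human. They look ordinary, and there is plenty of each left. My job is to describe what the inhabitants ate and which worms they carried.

With dogs about, I cannot rely on those labels. Even clean human lipids can accompany mostly dog DNA, so all twelve need checking, however ordinary they look. I will shotgun sequence extracts from 0.25 g of each core, aiming for 2–4 million reads, and compare deduplicated dog and human counts alongside blanks, soil and securely attributed specimens. I need short fragments with terminal C-to-T damage before trusting either signal. Only pieces where DNA and lipids agree will describe the inhabitants. I will set aside dog-dominated ones as possibly canine and mark failures unconfirmed.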